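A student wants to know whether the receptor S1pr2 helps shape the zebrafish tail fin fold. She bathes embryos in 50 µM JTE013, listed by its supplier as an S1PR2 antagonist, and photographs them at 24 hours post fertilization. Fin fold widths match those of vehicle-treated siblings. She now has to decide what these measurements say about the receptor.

Calling S1pr2 dispensable would mistake adding a drug for blocking its mammalian target. Normal fins can arise from either an unnecessary receptor or an unblocked one. Separating these requires a defect known to depend on that receptor, which injecting its mRNA supplies. A working antagonist should rescue that defect, and a selective one should rescue no other receptor's. Therefore, overexpress each zebrafish receptor separately and compare affected fractions under drug and vehicle. On limited evidence, expect no S1pr2 rescue from 50 µM JTE013, broad rescue from 50 µM VPC23019, and only S1pr1 rescue from 100 µM TY52156.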